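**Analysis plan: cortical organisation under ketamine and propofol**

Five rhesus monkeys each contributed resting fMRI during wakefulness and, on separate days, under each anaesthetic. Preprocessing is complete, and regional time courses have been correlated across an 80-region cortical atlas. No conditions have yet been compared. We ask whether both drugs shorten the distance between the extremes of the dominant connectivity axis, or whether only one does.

**Outcome.** We will calculate the maximum minus the minimum of each scan's first diffusion map gradient. Models will account for repeated measurements within monkeys.

**Settings.** The primary pipeline will retain the strongest 10% of each row and apply a cosine kernel. Three further pipelines will use normalized angle, retaining 10%, 50% and 90%. Alpha has little influence and will remain 0.5.

**Rationale.** The conventional pipeline, normalized angle at 10%, can fail to detect contraction that cosine or denser matrices reveal. Used alone, it could make a shared effect appear specific to one drug. Because this concern rests on limited evidence, we will assess agreement in direction across our pipelines.

**Quality control.** Any disconnected affinity graph will trigger a density increase for the entire dataset, because eigenvalues approaching one exaggerate range.

**Inference.** Drugs will be contrasted with wakefulness and each other within each pipeline. All standardized effects will be reported regardless of significance. A null from the conventional pipeline will not establish absence. Second-gradient range and dispersion across three gradients will be secondary outcomes.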